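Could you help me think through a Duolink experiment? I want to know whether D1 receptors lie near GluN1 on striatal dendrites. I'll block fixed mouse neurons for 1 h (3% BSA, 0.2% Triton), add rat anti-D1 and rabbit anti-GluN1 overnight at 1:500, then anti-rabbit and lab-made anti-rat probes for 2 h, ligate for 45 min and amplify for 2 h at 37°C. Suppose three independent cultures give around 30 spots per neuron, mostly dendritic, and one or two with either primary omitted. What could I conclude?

I first ask what the omission controls share with the full reaction. They have the same cells, probes, ligation and amplification, so probe sticking and spurious amplification should carry over. A homemade anti-rat probe recognising the rabbit antibody would also show up when anti-D1 is omitted. That background would need to be more than ten times higher to explain 30 spots, so I can dismiss it.

What doesn't cancel is off-target binding by a primary, since omission removes both its right and wrong binding. To overturn the result, though, most spots would have to come from wrongly bound antibody lying within tens of nanometres of the other primary. With antibodies validated for fixed-cell staining, I think that is less likely than detection of two receptors known to occupy striatal dendrites. D1-negative neurons in the same cultures offer a useful check, as they should have few spots, and knockout cells would be the strongest one.

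I would conclude that some D1 receptors lie within roughly 40 nm of GluN1, mainly in dendrites, assuming ordinary antibody specificity. That answers your proximity question. It doesn't establish direct binding or count complexes, and because the cells are permeabilised, the spots can include both surface and internal receptors.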